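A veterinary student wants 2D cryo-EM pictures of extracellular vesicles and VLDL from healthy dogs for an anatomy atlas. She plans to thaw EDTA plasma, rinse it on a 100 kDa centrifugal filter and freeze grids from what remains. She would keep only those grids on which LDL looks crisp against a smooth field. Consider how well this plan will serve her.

**How do these images form?**
Everything in the ice is projected together. Limited visual evidence shows that filter-washed human plasma looks highly granular, with VLDL discernible and LDL indistinct.

**Is her rule for keeping grids sound?**
No. LDL visibility in dog plasma is unsettled, so she should assume neither outcome. Grain and indistinct LDL alone do not justify rejection.

**What should she prepare?**
She should use 35 nm size exclusion chromatography, which clears the human background: load 0.5 mL in DPBS, pass 2.9 mL, collect four 0.4 mL fractions and image the second.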